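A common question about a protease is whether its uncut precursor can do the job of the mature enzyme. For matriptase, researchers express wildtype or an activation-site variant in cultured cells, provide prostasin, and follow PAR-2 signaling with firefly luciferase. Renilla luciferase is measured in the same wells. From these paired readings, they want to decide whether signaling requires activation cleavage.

Begin with the light. Firefly output reflects pathway activity multiplied by cell number and transfection efficiency. Renilla tracks the last two, so Q = firefly/Renilla estimates pathway activity. Prostasin may contribute background, which gives the corrected measure:

F = Q(variant, prostasin condition)/Q(no matriptase, same condition).

F exceeds one only if the variant can signal and the stimulus suits that variant. A value near one is thus ambiguous. Wildtype shows only that the stimulus suits wildtype, and equal expression says nothing about suitability.

This ambiguity matters in practice. Soluble prostasin stimulates wildtype but leaves zymogen-locked R614Q at baseline, whereas coexpressed, active, anchored prostasin supports both about equally. Testing necessity therefore calls for coexpression, and the procedure follows.

1. Grow 250,000 HEK293 cells per coated well of a 24-well plate for 24 hours.
2. To put both partners in one membrane, introduce 100 ng each of full-length prostasin, matriptase, PAR-2 and HAI-1 plasmids, with 50 ng of serum response element firefly reporter and 20 ng of Renilla. HAI-1 inhibits the two matriptase forms unequally, so its amount must be fixed.
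3. To attribute the signal to catalysis, test every variant, dead S805A and no matriptase against vector, active prostasin and inactive S238A prostasin.
4. Exchange the medium at 18 and 48 hours, withdraw serum overnight, and determine F without adding protein.
5. Require wildtype and R614Q to respond with active prostasin, and the other controls to remain near baseline, before judging further variants.
6. Verify receptor cleavage in fibroblasts expressing alkaline phosphatase-tagged PAR-2. Wash at 48 hours, gather medium for four hours, then strip with 10 nM trypsin for 20 minutes. Express released/stripped activity relative to vector. R614Q needs prostasin here, although wildtype may not.

F does not identify the protease that cuts PAR-2. Nor is anchorage proven to explain the format difference, which rests on one overexpressed mutant and is confounded with dose and duration.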